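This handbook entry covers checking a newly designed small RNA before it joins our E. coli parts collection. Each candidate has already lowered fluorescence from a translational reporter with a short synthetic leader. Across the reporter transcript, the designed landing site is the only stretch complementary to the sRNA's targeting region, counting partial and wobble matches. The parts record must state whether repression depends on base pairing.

1. Use the ordinary single-site compensation test. Joint repairs matter when the same sRNA bases can bind an mRNA twice, but this transcript offers one site.
2. Change two targeting bases and their reporter partners, preserving translation signals and folding so that expression stays measurable.
3. Assay both reporters with empty vector and each sRNA. Divide each reporter's vector signal by its sRNA signal, because baselines can differ.
4. Record direct pairing if each reporter responds only to its matching sRNA. Otherwise, check folding, the design and indirect effects.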